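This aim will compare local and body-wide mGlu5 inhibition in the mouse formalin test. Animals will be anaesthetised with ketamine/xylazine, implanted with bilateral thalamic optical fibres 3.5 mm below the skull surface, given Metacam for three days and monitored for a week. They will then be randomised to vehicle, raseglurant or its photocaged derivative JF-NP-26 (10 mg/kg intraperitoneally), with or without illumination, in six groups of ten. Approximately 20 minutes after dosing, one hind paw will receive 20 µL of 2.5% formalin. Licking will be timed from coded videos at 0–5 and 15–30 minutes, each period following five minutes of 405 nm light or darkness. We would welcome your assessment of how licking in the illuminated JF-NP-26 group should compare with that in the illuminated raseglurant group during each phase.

Let's draw the pathway from paw to spinal cord to thalamus and mark where each treatment acts. Raseglurant reaches mGlu5 along the whole route, with or without light. JF-NP-26 also circulates widely, but becomes active only near the fibre tips. Early licking is driven largely by direct activation of paw nociceptors, whereas late licking depends more on inflammation and central amplification. Both pass through the thalamus, but we would expect blockade there to have more leverage on the late phase.

Could the implants themselves change the answer? They cause some injury and gliosis in a pain relay, but all six groups have them. To distort our comparison, the damage would have to largely abolish licking or disable the tissue we want to inhibit. That is unlikely with thin fibres and a week of recovery, and the vehicle groups will show whether both phases remain intact. The anaesthetics will be long gone, and meloxicam will have had several days to clear.

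Could the released drug escape and make our local treatment body-wide? Some will diffuse away, but violet light reaches only a small volume of brain, roughly cubic millimetres. The amount released there becomes negligible when diluted through a mouse. Illuminating before each period replenishes the local supply, and any effect of light alone will appear in the illuminated vehicle group.

We should therefore expect both groups to lick less than vehicle controls in both phases. At 0–5 minutes, illuminated JF-NP-26 will probably give partial relief, leaving somewhat more licking than raseglurant, which also acts at peripheral and spinal sites. At 15–30 minutes, we expect strong suppression that approaches that of raseglurant. The exact gaps need measuring, and they will not translate directly into the thalamus's share of the effect, because equal mass doses do not give equal receptor occupancy.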